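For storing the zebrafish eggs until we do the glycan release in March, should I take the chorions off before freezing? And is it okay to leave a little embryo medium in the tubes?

I'd take the chorions off before freezing if you want the embryo's own glycans, and remove as much medium as you can. The chorion is rich in glycoproteins and is hard to separate cleanly after thawing. Leave it on if you want the whole egg, including the perivitelline fluid, or need to match earlier intact samples. Either way, treat every batch alike.

- Dechorionate with fine forceps for small numbers. For hundreds, use pronase at about 1 mg/mL for 5 to 10 minutes, then wash thoroughly, since it is a protease and can carry into your preparation. Use agarose-coated dishes and keep young embryos submerged, as they burst easily.
- Decide about the yolk now too. Its glycoproteins can dominate the profile, so deyolk before freezing if the embryonic tissue is your interest.
- A few microliters of medium won't hurt, but its salts can interfere with labeling and MS. Rinse in medium without methylene blue, transfer to the tube, give a quick rinse with cold ultrapure water, and draw off the liquid with a fine tip.
- Snap-freeze in liquid nitrogen or on dry ice and store at -80 °C, where they will keep well until March.

Freeze counted, stage-matched aliquots, say 50 to 100 per tube, with a couple of spares for a trial release.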